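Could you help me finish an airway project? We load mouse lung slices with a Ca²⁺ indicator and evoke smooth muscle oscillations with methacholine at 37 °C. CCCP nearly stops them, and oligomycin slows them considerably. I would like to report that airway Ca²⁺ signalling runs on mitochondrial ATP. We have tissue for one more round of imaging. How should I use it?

Spend it on an antioxidant rescue. Oligomycin can raise reactive oxygen species (ROS) by leaving the respiratory chain reduced, and ROS can quiet oscillations. It could therefore resemble CCCP without sharing its mechanism.

Divide each mouse's slices among vehicle, 1 µM oligomycin for 20 minutes and 1 µM CCCP, each with or without 10 µM MitoTEMPO. Image before and after dosing, and express inhibition of frequency and amplitude as 1 − after/before. Test whether MitoTEMPO changes that value, pairing by mouse. In spare slices, measure both total ROS and superoxide, as the latter alone may miss an increase.

If only the oligomycin slices are protected, report an oxidative contribution. CCCP then probably works through depolarization, which you can confirm occurs using TMRE. Protection against both drugs points toward ROS in both cases. For any inhibition left over, establish that the antioxidant held ROS down, then assay ATP.

Labs disagree on this effect, and its support comes from arteries at room temperature. Your warm airways could really be short of ATP, so let your own rescue data guide the claim.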